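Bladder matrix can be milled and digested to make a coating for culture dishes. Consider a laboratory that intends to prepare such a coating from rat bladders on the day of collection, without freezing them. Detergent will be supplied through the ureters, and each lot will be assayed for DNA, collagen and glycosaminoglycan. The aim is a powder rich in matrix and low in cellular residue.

Tissue destined for milling need not remain a closed sac, and keeping it closed may be costly. In previously frozen bladders from young Sprague Dawley rats, allowing detergent to distend the organ raises residual DNA per wet weight two- to threefold over drainage through a cut apex. It also markedly reduces collagen and glycosaminoglycan. The same advantage has yet to be shown for unfrozen tissue, so a small pilot should precede production.

Trim the apex from a few bladders and leave a few others to fill. Pump through both ureters at 3 ml/min, allowing 6 hours for 1% Triton X-100, 1 hour for deionized water and 2 hours for 1% SDS. Rinse thoroughly. Before milling, examine sections for wall thickness and DAPI staining, then dry samples and determine DNA and collagen per milligram. Drying prevents unequal water content from exaggerating or hiding a difference.

Should the arrangements perform equally, either will serve. Should open drainage give cleaner, richer matrix, make removal of the apex the first step for every lot.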